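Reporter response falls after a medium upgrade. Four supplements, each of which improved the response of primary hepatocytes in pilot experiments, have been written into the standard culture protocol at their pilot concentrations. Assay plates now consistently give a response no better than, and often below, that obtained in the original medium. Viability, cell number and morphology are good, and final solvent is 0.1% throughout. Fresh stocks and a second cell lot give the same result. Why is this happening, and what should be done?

Most likely the supplements conflict or overshoot in combination. Each was chosen alone, and benefits don't necessarily add up: together they may counteract one another, raise basal activity or trigger feedback that blunts the response. Healthy cells, constant solvent and the repeat results argue against toxicity, bad stocks or the lot, but a medium can keep hepatocytes looking good and still suit your assay poorly.

Compare raw vehicle and stimulated signals in both media to separate the possibilities:

- If the baseline has risen, the supplements are probably activating the pathway and using up the window. Lower their concentrations or withdraw them 24 hours before stimulation.
- If only the stimulated signal has fallen, suspect antagonism, feedback or faster clearance of the stimulus. Run a dose-response curve: a rightward shift may be overcome by redosing, while a lower maximum calls for dropping a supplement.
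- If both have fallen proportionally, check for suppressed reporter expression or detection with a constitutive control, and wash before reading.

Return to the original medium for routine assays meanwhile. Then test all 16 combinations of the four supplements, with and without stimulus, which fills one 96-well plate in triplicate. If cells are scarce, compare the original medium, the best single supplement and that supplement paired with each of the other three, keeping an addition only if it improves the reporter response.

Titrate the best combination at quarter, half and full strength, and confirm it in the second lot before rewriting the protocol. If no mixture beats the best single supplement, use that alone.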